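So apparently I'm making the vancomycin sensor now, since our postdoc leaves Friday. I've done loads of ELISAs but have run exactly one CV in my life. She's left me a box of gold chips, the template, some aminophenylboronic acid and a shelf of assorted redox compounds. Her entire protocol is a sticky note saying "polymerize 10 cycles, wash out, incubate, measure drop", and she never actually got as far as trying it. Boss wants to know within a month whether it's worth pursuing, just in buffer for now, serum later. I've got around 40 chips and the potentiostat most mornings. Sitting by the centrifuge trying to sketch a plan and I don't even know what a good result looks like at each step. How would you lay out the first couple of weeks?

Spend week one making a stable film and week two testing whether it beats a control made without vancomycin. Binding blocks a redox probe, so signal falls, as in a competitive ELISA. That needs a probe the film still hinders after washout, so start with ferricyanide. Ferrocene derivatives and hexaammineruthenium may get past a thin washed film too easily to show binding, though this depends on the polymer.

First, practise on two chips in 5 mM ferricyanide with 0.1 M KCl, scanning from -0.1 to +0.5 V versus Ag/AgCl at 50 mV/s. Clean gold gives repeatable peaks roughly 70 to 100 mV apart.

Use eight more for films, half without template. Try 10 mM aminophenylboronic acid (check it's the 3-isomer) and 1 mM vancomycin in pH 7.4 phosphate, with ten cycles from 0 to +0.9 V. The ferricyanide peaks should shrink substantially afterwards. Wash in 10 mM HCl for ten minutes at a time to release the boronate bonds, returning to buffer before reading. You want partial recovery that levels off, mostly on the imprints. Full recovery to the bare gold signal suggests a damaged film or an unsuitable probe. If the imprints stay blocked, halve the cycles. If no film forms, add 5 mM o-phenylenediamine.

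In week two, take six chips of each kind. Repeat buffer incubations until drift is below about 5%, since drift mimics binding. Then try 0.1, 1, 10 and 100 µM vancomycin for 20 minutes each, rinsing before reading.

I'd continue if the drop grows with concentration and is reproducibly at least twice the control's. Save the remaining chips for repeats and selectivity, especially against glucose, which binds boronic acids and is abundant in serum.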